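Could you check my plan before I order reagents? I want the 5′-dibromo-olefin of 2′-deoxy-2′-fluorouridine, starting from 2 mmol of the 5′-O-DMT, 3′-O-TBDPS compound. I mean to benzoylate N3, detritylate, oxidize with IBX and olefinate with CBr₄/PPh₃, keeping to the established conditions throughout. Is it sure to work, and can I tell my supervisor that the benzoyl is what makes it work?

No batch is guaranteed, but this route works on your nucleoside, whereas the unprotected version gives mostly polar material. Expect about 50–55% across oxidation and olefination, and roughly 0.7 mmol after all four steps. Tell your supervisor that the benzoyl is the likely reason, though other conditions may contribute. To find out, take about 0.1 mmol each of the N3-H and N3-benzoyl alcohols through identical reactions, checking crude NMR after each step. Success with only the benzoyl compound would settle it. For the main batch, follow the complete sequence unchanged.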